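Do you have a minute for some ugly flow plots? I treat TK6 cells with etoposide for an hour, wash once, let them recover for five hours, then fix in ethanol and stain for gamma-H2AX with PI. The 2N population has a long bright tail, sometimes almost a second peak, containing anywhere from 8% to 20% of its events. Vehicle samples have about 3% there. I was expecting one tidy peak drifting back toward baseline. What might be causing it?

My first bet is early apoptosis, though two other things could contribute.

1. TK6 cells die readily after etoposide, and apoptotic DNA fragmentation gives very bright gamma-H2AX before cells become sub-G1. Co-stain for cleaved caspase-3 or cleaved PARP and report positives separately. If they dominate, lower the dose three- to tenfold.
2. Early S cells can stall after damage and stay bright, and PI can't separate them from G1. Pulse with 10 micromolar EdU for 20 minutes before treatment and gate them out. A second tube pulsed just before harvest helps catch later entrants.
3. One wash can leave varying amounts of drug, which could explain the spread between runs. Wash two or three times in warm medium and move to a fresh flask.

First, backgate the tail in your existing files. Low forward scatter and a drift toward sub-G1 suggest apoptosis, while a lean toward the right edge of 2N suggests early S. Then put some leftover cells under the microscope, where apoptotic nuclei tend to show rings, uniform bright staining or fragmentation.

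Next run, collect at 0, 2 and 5 h with both added markers. A tail that emerges late and outshines the time-zero signal favors death. Keep cultures at about 0.2 to 0.8 million per mL and treat at the same density each time.

If the tail survives better washing and lacks both markers, damaged G2 or mitotic cells may have divided into the 2N gate. Check whether it shrinks when you block division with nocodazole (start at 50 ng/mL) from an hour before etoposide through the washes to harvest, alongside a nocodazole-only control.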